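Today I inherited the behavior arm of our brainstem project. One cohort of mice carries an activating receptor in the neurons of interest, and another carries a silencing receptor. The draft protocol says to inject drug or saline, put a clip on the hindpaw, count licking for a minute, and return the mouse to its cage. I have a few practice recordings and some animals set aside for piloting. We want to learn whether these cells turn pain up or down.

What would I conclude if licking fell in both cohorts? That could really happen. Silencing might remove the pain, while activation might cause so much paw shaking that little time remains for licking. The draft would label both as analgesia. The essential changes are to time shaking and to keep watching after release, when sensitized mice continue licking and controls soon settle.

First, I will commit to three main outcomes: seconds of shaking under the clip, licking under the clip, and licking once it is off.

Second, I will record a baseline after dosing, about 60 seconds of pinch, and a fixed recovery period. I will try five minutes and make sure pilot controls recover within it. The baseline will show whether treatment alone triggers these behaviors. I will also balance the order of drug and saline.

Third, I will mark when each shaking or licking episode begins and ends in all three periods, then tabulate seconds and bouts. Single licks are too quick to count. Jumps and escape attempts get logged too.

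Fourth, if anyone wants one clip score, I will use (shaking seconds + licking seconds) / observed seconds, with overlap counted once. It is unvalidated and can conceal a switch, so both components go beside it.

Fifth, I will read the outcomes jointly. Increased shaking with lingering licking means a stronger response, whatever licking did during the pinch. Reduced pain requires less responding, no replacement behavior, and intact movement.

Finally, the evidence for displacement is narrow and indirect, so I will plot each mouse's shaking against its licking and inspect the timelines. An open-field test will help reveal motor problems or general hypervigilance. I will confirm the direction with mustard oil, remembering that unchanged heat latencies or formalin licking would not exclude an effect.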